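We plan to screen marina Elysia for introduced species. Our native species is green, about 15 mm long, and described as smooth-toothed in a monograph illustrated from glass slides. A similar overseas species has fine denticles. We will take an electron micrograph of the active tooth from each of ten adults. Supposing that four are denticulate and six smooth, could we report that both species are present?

You would be dividing animals into kinds using one of the many teeth that each possesses. Such a division works only if variation inside an individual is small. Otherwise, drawing one part from each can split a single population into two convincing groups.

Your four would certainly be animals that make denticles. The six might make them too, on teeth you never imaged. So might the native species, since light microscopy can miss fine denticles. You could therefore announce an introduction with only natives in hand.

An individual Elysia can bear both smooth and denticulate teeth, and denticles can appear far down the used limb when the active tooth has none. Too few radulae have been examined to say how often, and the cause is unknown.

Extend your electron microscopy to all accessible, fully formed teeth in both limbs, tilting any that look smooth. Note each tooth's position, and give denticulate over scorable counts per limb and animal. Do the same for securely identified natives, treating the monograph's "smooth" as unconfirmed. Report any mixed radulae, and claim a second species only with support from DNA and other anatomy.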